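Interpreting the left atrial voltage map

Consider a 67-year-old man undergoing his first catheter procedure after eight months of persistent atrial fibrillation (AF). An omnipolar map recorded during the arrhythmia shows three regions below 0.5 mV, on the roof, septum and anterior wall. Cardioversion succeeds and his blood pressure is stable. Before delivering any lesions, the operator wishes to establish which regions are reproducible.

The customary check, a bipolar map paced at 600 ms, misses tissue whose voltage falls only at high rates. Disappearance on that map cannot establish artefact, since the great majority of vanished regions return under rapid pacing.

Follow it with an otherwise identical map at 250 ms, ensuring 1:1 capture and watching blood pressure. A region still below 0.5 mV at 600 ms is fixed. One that is low only at 250 ms is functional, and one normal at both is unconfirmed. The first two classes are reproducible, although this alone does not justify ablating them.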